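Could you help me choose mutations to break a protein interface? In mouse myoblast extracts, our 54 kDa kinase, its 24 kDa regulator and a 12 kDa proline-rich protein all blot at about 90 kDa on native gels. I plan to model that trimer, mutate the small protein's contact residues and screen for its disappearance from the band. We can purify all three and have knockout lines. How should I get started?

Start by establishing where the trimer runs, because both your model and your screen depend on it. The masses add up, but a small proline-rich protein may be disordered. It could carry the trimer well above 90 kDa while its own oligomers supply the signal you see. A mutation that abolished binding would then look like a failure, and one that merely disrupted self-association would look like a hit.

Here is the order I would follow.

First, list the alternatives: three free proteins, their self-oligomers, three pairs and the trimer.

Second, put a dilution series of each pure protein on both native and SDS gels. Suspect oligomers if a native ladder reduces to a single denatured band.

Third, reconstitute the pairs and trimer, verify their subunits, keep them chilled and run them alongside myoblast extract. Spend most of your effort here, since neither markers nor a disorder prediction can give you these positions.

Fourth, blot the full length of each lane for all three proteins, comparing any cellular ladder with the purified one. Discount complexes that migrate away from 90 kDa. Should a component prove membrane-bound, match detergent and lipid, or spike your standard into extract, before excluding anything.

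Fifth, compare knockouts with rescues at measured, near-natural expression. If the small protein stays at 90 kDa without the kinase, that signal probably is not trimer.

Sixth, immunoprecipitate the kinase across those lines and see which band accompanies recovery of the small protein.

Model only the contacts supported by both migration and binding, marking the rest as inferred. Then screen mutants against the supported band, even if it is a faint one higher up, and confirm hits by co-immunoprecipitation. Findings on these migration effects are mixed across groups, so let your own standards decide before ordering mutants.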